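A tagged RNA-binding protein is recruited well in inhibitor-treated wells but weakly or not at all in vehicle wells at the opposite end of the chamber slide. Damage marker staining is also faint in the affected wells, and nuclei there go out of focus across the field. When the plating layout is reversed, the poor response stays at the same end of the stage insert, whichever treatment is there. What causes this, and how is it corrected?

The slide or stage insert is almost certainly tilted. The poor response follows position, and focus changes across the field, so the laser is missing the nuclear midplane at that end and making less damage. The apparent inhibitor effect cannot be trusted yet.

1. Reseat the slide and insert. Look for dried medium, a label or a clip lifting one end, and for tubing pulling on the chamber.
2. Level the insert. Record the focus position of the glass surface at both ends and both sides, then adjust the levelling screws until each field is sharp from edge to edge.
3. If the problem persists, check whether the objective touches the holder at that end or runs short of immersion oil. Trying another insert will reveal a bent one.
4. Refocus on the nuclear midplane before every irradiation, ideally with hardware autofocus, and target cells near the field centre. Raising the power would only overdose the well-focused cells.

Confirm the correction with untreated cells in every well, which should give similar recruitment and damage staining at both ends. If they still differ, use only the central wells or individual glass-bottomed dishes. Then repeat the comparison with vehicle and inhibitor in adjacent wells, swapping positions between replicates.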